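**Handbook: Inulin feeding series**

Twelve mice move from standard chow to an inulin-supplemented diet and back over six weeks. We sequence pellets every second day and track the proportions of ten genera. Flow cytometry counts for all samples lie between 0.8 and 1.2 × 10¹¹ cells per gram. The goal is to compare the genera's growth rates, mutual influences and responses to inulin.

Growth rates from a log-ratio Lotka-Volterra fit become untrustworthy when total load varies widely, with the variance of mean-scaled load near or above 1. These counts stay within 20% of their midpoint, which puts that variance below 0.05. Use the ordinary relative fit and interpret all three parameter classes, including growth.

1. **Record the variance of the counts after dividing by their mean.** This documents why load can be treated as constant.
2. **Replace each proportion p with (p + 0.001)/1.01.** This removes zeros while keeping the ten proportions summing to one. Forecasts can be sensitive to smaller offsets.
3. **Select a reference genus D.** Among those found in every sample, take the one with the lowest variance of Δlog p/Δt, since an erratic denominator disturbs all the ratios.
4. **Regress Δlog(pᵢ/p_D)/Δt on the previous sample's proportions and an inulin indicator.** The intercept estimates relative growth, the slopes on proportions estimate interactions, and the indicator's coefficient estimates the diet effect.
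5. **Apply ridge penalties, tuned separately for the three classes by leaving out whole mice.** Pellets from one animal are not independent. Report the penalties, because they determine how a shared constant is divided between a growth rate and its interaction row.
6. **Restate the diet effects against the genus that is steadiest on inulin.** Subtracting its coefficient from the others gives a baseline that is easier to interpret.
7. **Compare held-out forecasts with a prediction of no change.** A useful model should beat that baseline.
8. **Present every coefficient as a difference from its reference.** Weak effects may have a different sign in absolute terms. Do not infer extinction or colonization, which log-ratios cannot represent.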